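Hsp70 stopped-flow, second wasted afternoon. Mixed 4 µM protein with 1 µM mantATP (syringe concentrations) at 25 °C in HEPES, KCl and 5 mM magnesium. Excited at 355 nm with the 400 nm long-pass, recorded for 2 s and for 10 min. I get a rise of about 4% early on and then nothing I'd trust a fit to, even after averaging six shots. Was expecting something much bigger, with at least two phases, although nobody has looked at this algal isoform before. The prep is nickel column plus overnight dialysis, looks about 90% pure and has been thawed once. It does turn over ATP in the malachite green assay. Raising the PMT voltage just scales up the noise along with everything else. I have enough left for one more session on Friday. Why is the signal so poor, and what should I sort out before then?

My best bet is that your Hsp70 still has nucleotide bound. ADP commonly survives a nickel column and dialysis, leaving few empty sites for rapid binding, while the excess ATP in a malachite green assay still gives turnover.

Check today by denaturing a small aliquot with perchloric acid, spinning, neutralizing and looking for a 260 nm peak in the supernatant. If it is loaded, treat with alkaline phosphatase, then remove the phosphatase completely by repurifying on nickel, since it destroys mantATP. EDTA treatment followed by gel filtration is simpler but may be less complete. Keep the stripped protein cold and use it promptly.

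The next possibility is weak binding or little active protein. You have only 2 µM enzyme after mixing, and contaminating DnaK or another ATPase could explain the turnover. Alternatively, this isoform may barely change mant fluorescence. Before Friday, spin the protein and titrate it to about 10 µM into 0.5 µM mantADP in a microcuvette, then chase with 1 mM ATP. A growing, reversible signal means you need more protein, whereas rising anisotropy with flat intensity means the probe reports poorly.

On Friday, start with mantATP against buffer to reveal any rise lost in the dead time, and use logarithmic sampling. If direct excitation remains poor and the protein has tryptophan, try energy transfer by exciting at 290 nm.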